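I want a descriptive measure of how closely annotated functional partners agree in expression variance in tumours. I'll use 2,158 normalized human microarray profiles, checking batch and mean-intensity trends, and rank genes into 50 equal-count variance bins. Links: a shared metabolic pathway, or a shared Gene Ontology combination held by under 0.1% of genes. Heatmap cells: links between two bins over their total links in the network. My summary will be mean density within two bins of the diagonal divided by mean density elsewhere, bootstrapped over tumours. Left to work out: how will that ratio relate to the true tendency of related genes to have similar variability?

What matters is whether near-diagonal cells differ from the rest for reasons other than partner similarity. Hubs and pathway cliques can make a heatmap patchy, but if genes occupy nodes independently of variance, those patches have no preference for the diagonal. If connectivity trends with variance, dividing by total links may not cancel it fully. Even so, a smooth twofold gradient across bins would shift your ratio by only a few percent, roughly, which matters only for a marginal result.

Partners can also share expression level, which affects microarray variance, but your intensity check addresses that. Ranking error should be modest with 2,158 tumours, typically around a bin or two as a rough estimate. Your band absorbs much of this, and the remainder pulls the ratio slightly towards one.

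The ratio should therefore track the real tendency, sitting near one when partners are no more alike than other genes and rising as they agree more closely. Count links symmetrically, with within-bin links contributing from both ends, so the diagonal is not halved. Read it as a slightly attenuated enrichment of links among genes of similar variance rank, with larger pathways contributing more. The bootstrap interval describes tumour sampling for this fixed annotation network, which suits your descriptive aim.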